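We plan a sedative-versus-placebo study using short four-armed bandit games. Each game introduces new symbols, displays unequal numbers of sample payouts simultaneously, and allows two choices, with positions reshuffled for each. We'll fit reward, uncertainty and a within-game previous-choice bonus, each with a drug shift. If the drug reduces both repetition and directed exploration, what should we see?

You are limiting history to one step by assumption, and anything real that a model excludes tends to surface in its other coefficients. In long bandit sessions, older repetition gets mistaken for avoiding uncertainty. Weakening it can then hide falling exploration, unless a fading choice trace has its own drug shifts in weight and rate.

But that needs older choices of the same options. Your symbols have no choice history at the first decision and just one entry at the second, so your bonus covers everything there is.

Given enough data, expect negative shifts in both the repetition and uncertainty weights. Fit the model as planned, and report each shift with its interval.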